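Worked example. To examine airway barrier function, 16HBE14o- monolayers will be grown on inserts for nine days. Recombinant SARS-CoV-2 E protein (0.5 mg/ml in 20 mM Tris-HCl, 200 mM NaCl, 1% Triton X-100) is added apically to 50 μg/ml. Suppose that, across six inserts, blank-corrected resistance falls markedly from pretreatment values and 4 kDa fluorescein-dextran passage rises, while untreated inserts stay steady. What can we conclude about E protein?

Falling resistance together with rising dextran passage indicates a leaky monolayer, but the treated inserts receive everything in the protein stock. Going from 0.5 mg/ml to 50 μg/ml is a tenfold dilution, so the apical fluid also gains 2 mM Tris, a tenth of its volume as 200 mM NaCl, and 0.1% Triton X-100. The untreated inserts receive none of these.

The Tris and salt change pH and osmolality only slightly and are unlikely to disrupt the barrier. Pipetting and cooling can disturb resistance briefly, but would hardly explain a marked fall accompanied by dextran leakage.

Triton is a much larger matter. At 0.1% it is roughly 1.6 mM, several times its critical micelle concentration of about 0.2 to 0.3 mM, and is a concentration routinely used to permeabilise cells. To be harmless, most of it would have to be sequestered. E protein, at roughly 5 μM, is outnumbered about 300 to one and cannot be expected to bind enough, nor can any serum in the medium be relied upon to do so. The detergent should damage apical membranes within minutes and kill or detach cells, producing both readings with no E protein present. Six inserts would simply reproduce that damage.

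Nothing can therefore be concluded about E protein itself. The preparation disrupts the barrier, most likely through Triton lysis. A matched buffer control should show a similar collapse, but would leave little barrier against which to detect any protein effect. The detergent must first be removed or lowered to a level shown to be harmless, for example by reconstituting this membrane protein into liposomes or nanodiscs, since simple dialysis removes Triton poorly. The protein should then be compared with identically processed protein-free carrier, with LDH release and ZO-1 staining to distinguish cell death from junctional opening.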